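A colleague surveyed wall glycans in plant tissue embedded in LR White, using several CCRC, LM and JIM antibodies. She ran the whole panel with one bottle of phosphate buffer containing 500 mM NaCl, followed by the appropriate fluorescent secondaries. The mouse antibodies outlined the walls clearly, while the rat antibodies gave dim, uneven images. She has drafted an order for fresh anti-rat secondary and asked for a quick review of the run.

She should test the salt before placing the order. Her buffer is customary for mouse CCRC antibodies, but it can make rat LM and JIM antibodies bind inconsistently. The result looks just like a failed anti-rat secondary, and good CCRC images cannot clear the buffer.

She needs 10 mM potassium phosphate, pH 7.2, at both 100 and 500 mM NaCl. She should label replicate adjacent sections, using the assigned buffer for every wash and for diluting the secondary. Lots, dilutions, times and exposure must match. Each buffer needs known positive tissue and a no-primary control, since lower salt may raise background.

If specific signal returns at 100 mM, she should repeat the LM and JIM labeling there, leaving CCRC antibodies on separate slides at 500 mM. If the positive tissue is dim in both buffers, it is time to check the secondary and primaries. If only her specimen stays dim at 100 mM, it has few accessible epitopes.

This advice rests on one laboratory's experience with Arabidopsis, so her own comparison should decide the matter.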